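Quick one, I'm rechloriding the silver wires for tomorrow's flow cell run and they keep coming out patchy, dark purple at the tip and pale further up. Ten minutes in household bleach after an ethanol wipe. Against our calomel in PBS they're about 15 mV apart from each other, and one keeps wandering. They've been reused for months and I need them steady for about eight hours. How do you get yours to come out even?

The likeliest cause is old chloride and protein residue, which ethanol won't remove. Polish to uniformly bright silver with fine abrasive paper, rinse with ethanol and water, and immerse the whole working length in fresh bleach for 20 to 30 minutes.

If they are still patchy, repolish and anodize in 0.1 M HCl against platinum at about 1 mA/cm² for 30 minutes, aiming for an even purple-gray coat. Store them overnight in PBS in the dark, shorted together.

Tomorrow, separate them and look for agreement within about 5 mV and drift below 1 to 2 mV per hour. A shared offset from calomel is normal. If one still wanders, check for wetted bare silver or solder, and seal it with epoxy or replace the wire. Keep chloride constant across your flow solutions.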